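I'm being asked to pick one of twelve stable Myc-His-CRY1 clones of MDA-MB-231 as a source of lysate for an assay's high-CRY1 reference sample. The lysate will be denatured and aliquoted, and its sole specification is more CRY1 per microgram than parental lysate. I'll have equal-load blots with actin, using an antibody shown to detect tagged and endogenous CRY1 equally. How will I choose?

Ranking by protein can mislead when the goal is repression, because a CRY1 line can repress its targets while containing less total CRY1 than its parent. Here, though, the amount of protein is the whole specification. A low-protein clone would be useless to me however well it repressed.

Since the antibody sees both forms equally, I can add the tagged and endogenous signals, normalize to actin and divide by the parental value. I'll expand the clone with the highest ratio above one and make the lysate from it.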